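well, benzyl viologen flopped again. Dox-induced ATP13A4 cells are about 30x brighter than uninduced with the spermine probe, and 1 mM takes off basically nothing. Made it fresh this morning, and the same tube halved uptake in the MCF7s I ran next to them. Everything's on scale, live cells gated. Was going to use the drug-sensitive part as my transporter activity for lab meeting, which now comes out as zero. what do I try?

For lab meeting, use induced minus uninduced as your activity, call it dox-dependent uptake, and show benzyl viologen separately. It can inhibit native uptake yet spare uptake driven by overexpressed ATP13A4, so zero inhibition doesn't mean zero transport.

For a blocker, try methylglyoxal bis(guanylhydrazone), or MGBG, a spermidine analog that competes for uptake. Pretreat with 10 µM for 30 minutes. It should lower the induced signal, perhaps incompletely, with little change in uninduced cells. It isn't ATP13A4-specific, also inhibits polyamine synthesis and can kill overexpressers, so keep exposure short and check viability.

With viologen working in MCF7s, I'd consider these causes, in order:

1. The induced uptake really is insensitive. Viologen may block an upstream step that limits uptake in MCF7s but not in your line, though that's unproven. Going much above 1 mM risks redox toxicity.

2. Your endpoint has plateaued. Cells this active may fill up or deplete the probe early, letting partly inhibited cells catch up even with the detector on scale. Shorten the incubation and use fewer cells or more medium.

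3. The probe is outcompeting the drug. Try five- to tenfold less probe. Preincubate with viologen for 90 minutes and keep it present during uptake.

If you need to separate these, run induced and uninduced cells with and without drug for 5, 15 and 30 minutes and your usual time, at your normal probe concentration and a tenth of it. Stop with ice-cold washes, include MCF7s at the usual endpoint, and compare early slopes of background-subtracted medians. Inhibition only at early times indicates a plateau, while inhibition only at low probe suggests competition. No inhibition anywhere, despite linear uptake, points to an insensitive route.

Save the spent medium from the longest vehicle incubation and put it on fresh induced cells. If it labels them much less than medium incubated without cells, you're depleting the probe.

Your best fallback is a catalytically dead ATP13A4 line (D486N) at matched expression, which tests whether the signal requires pumping. Meanwhile, parental cells plus dox will control for dox itself, and uptake on ice will estimate surface binding. A 100-fold excess of unlabeled spermine is a riskier competitor than MGBG, since even low micromolar spermine can kill overexpressers within a day. Heat-inactivate any serum, because its amine oxidase turns spermine into toxic products. Skip aminoguanidine as a precaution, since it also inhibits nitric oxide synthase, which supports endosomal polyamine uptake.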